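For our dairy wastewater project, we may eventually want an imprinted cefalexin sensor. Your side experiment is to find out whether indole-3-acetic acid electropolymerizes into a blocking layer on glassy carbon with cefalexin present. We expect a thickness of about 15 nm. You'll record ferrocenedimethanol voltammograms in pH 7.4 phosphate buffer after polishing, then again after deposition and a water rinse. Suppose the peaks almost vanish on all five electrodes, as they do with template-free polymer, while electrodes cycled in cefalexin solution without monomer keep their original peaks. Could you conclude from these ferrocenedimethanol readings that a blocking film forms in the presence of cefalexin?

Between the two readings, each electrode experiences anodic cycling, exposure to cefalexin and a rinse, so the question is whether any of these could remove the peaks without a film growing from indole-3-acetic acid. Cycling can alter glassy carbon, and cefalexin or its oxidation products could foul it. However, your monomer-free electrodes undergo that treatment and keep their peaks, which disposes of both as sufficient explanations. It also shows that the probe solution and the measurement still work on the second reading.

A deposit could also change the surface charge. Its carboxyl groups would be largely ionised at pH 7.4 and could suppress an anionic probe such as ferricyanide by repulsion alone. Ferrocenedimethanol is neutral as it approaches the electrode, and its fast, outer-sphere electron transfer is fairly insensitive to surface chemistry. Near-total loss of its peaks therefore points to a physical barrier. Loosely adsorbed monomer is unlikely to provide such a barrier after rinsing, and sparse patches of polymer would leave substantial current. A bubble or bad contact would hardly affect all five electrodes while sparing the controls.

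Cefalexin might change the growth rate or structure of the polymer, and two quite different films could both block almost completely. The resemblance to template-free polymer therefore cannot establish equal thickness, a thickness of 15 nm, or the trapping of cefalexin in binding sites. Those matters concern the eventual sensor, though, and your present claim depends on none of them.

So yes, with those results you could conclude that a blocking film forms in the presence of cefalexin under your deposition conditions. There is little risk of an artefact, and you can run the experiment as described.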